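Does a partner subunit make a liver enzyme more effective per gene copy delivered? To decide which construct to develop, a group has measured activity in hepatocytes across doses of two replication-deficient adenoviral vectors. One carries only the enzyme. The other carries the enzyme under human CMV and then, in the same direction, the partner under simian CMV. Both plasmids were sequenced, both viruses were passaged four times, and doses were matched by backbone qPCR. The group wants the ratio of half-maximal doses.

Measure enzyme gene retention before comparing potency, and rebuild the dual vector with EF1α replacing simian CMV if much has been lost.

The two CMV promoters can recombine during amplification despite only about 61% identity. The product keeps a hybrid promoter, the partner and the backbone, so it still grows and registers in qPCR, but it encodes no enzyme. It can dominate within three passages.

Every genome contributes one backbone copy, whereas only undeleted genomes contribute an enzyme copy. Assay both targets in purified virus, using the plasmid to cancel assay bias:

f = (enzyme/backbone in virus)/(enzyme/backbone in plasmid).

A nominal dose D thus supplies fD enzyme copies, with f an upper bound on the intact fraction. Writing H for each nominal half-maximal dose gives:

Potency of dual relative to single = (f_single × H_single)/(f_dual × H_dual).

Omitting f could make a helpful partner look inhibitory. Deleted genomes also supply extra partner, so substantial loss requires repeating the curves with rebuilt, verified virus. Evidence for this promoter pair is too limited to supply a standard correction, so measure your own.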